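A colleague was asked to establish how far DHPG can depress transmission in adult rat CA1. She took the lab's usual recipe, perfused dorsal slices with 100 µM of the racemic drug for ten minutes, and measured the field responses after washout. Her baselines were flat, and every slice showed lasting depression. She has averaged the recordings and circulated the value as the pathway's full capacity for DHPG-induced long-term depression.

That value probably understates capacity about twofold. Half-maximal depression takes roughly 120 µM in dorsal CA1 and 70 µM in ventral CA1, so her consistent recordings come from the steep part of the curve. She should repeat the work at 1 mM and treat other slices with 3 mM to see whether depression has levelled off. That check matters because these potency estimates are provisional. Before claiming a maximum, she also needs enough lower concentrations to constrain a Hill fit, stable fibre volleys, and evidence that combined mGlu1 and mGlu5 blockade prevents the millimolar effect.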